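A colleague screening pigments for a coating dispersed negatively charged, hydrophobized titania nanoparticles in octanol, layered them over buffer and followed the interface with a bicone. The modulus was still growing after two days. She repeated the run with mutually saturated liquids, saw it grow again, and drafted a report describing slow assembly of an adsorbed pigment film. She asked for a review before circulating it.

The repeat does not establish adsorption. Dissolved water can apparently aggregate particles, which sink onto even a repelling interface and raise the modulus, so presaturation may worsen matters. That explanation rests on indirect silica evidence and needs testing for titania. She should track haze and supernatant concentration in dry, partly wet and saturated octanol, and dry octanol over buffer, matching the cell's material, depth and run time. She should also compare pendant drop tension with a particle-free blank. Haze with unchanged tension would make sedimentation the probable explanation.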